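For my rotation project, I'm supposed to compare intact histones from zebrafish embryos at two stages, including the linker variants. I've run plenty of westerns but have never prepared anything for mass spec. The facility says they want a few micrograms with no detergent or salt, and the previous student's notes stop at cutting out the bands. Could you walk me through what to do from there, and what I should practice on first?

I'd use passive elution, as in the PEPPI-MS workflow, then remove the detergent by trichloroacetic acid (TCA) precipitation, which retains H1. Practice first on commercial calf thymus histones containing H1, and have the facility check that sample against untreated standard for H1 loss and +98 Da adducts before you spend embryos.

Start with a fresh gel if the old bands were fixed in methanol and acid, since those elute poorly. Load 10 to 20 µg of histones per lane, leave them unfixed, and cut using a stained neighboring lane. Take roughly 10 to 20 kDa for the cores and 25 to 45 kDa for the linkers, which run above their true mass. Don't add trypsin.

Crush each slice in a low-bind tube with about 250 µL of 100 mM ammonium bicarbonate containing 0.1% SDS. Shake hard for 10 to 20 minutes at room temperature, then remove the gel with a spin filter.

Avoid acetone precipitation from this basic eluate. Even on ice, it can lose H1 and add those adducts, which mimic modifications. Methanol/chloroform can also lose histones. For each 100 µL of eluate, add 33 µL of 100% (w/v) TCA dropwise, mix, and leave on ice for 30 minutes. Spin at 10,000 g for ten minutes at 4 °C and remove the liquid, leaving the often invisible pellet. Wash twice with 500 µL ice-cold acetone, which is less risky now the pellet is acidic, spinning cold at 16,000 g for five minutes each time. Air-dry for only about 20 minutes, because overdried pellets resist dissolving. Dissolve in 100 µL LC-MS water, vacuum-concentrate until just dry, then take it up in 20 µL of 0.1% formic acid.

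Run a tenth beside known amounts of your standard to check recovery, especially of H1 and H4. TCA can favor H1, so correct for recovery before comparing histone families. Allow for losing half, and pool lanes accordingly.

If recovery is poor, or the facility can separate the mixture by LC, skip the gel. Extract nuclei in 0.2 M sulfuric acid, precipitate with 25 to 33% TCA, wash with cold acetone, and desalt on a C4 tip.

For the real comparison, dechorionate and deyolk the embryos, use fresh protease and deacetylase inhibitors, and process both stages together, ideally from three clutches. Pilot the younger stage first, since it has far fewer nuclei and may need many hundreds of embryos or more.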